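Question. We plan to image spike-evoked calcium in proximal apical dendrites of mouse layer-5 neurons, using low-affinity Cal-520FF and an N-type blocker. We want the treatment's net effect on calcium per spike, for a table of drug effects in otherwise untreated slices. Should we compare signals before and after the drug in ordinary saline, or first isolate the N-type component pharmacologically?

Model answer. Dye saturation is the familiar concern, but a low-affinity indicator has ample range for single spikes.

Subtracting across a drug treatment misleads when the drug disturbs two processes and the difference is assigned to one. Thus high-dose ivermectin, used to silence engineered neurons, keeps mice awake by itself and can make those neurons seem sleep-promoting.

In these dendrites, N-type block can raise calcium by removing BK potassium channel activation and widening the spike, while ML218 plus NNC 55-0396 can shrink the spike. Reports are mixed, so anyone assigning channel shares should check local voltage and retest with BK blocked.

Our table, however, assigns nothing to a channel. Calcium admitted by a wider spike belongs in the net effect, and isolating drugs could remove part of what we want. Use ordinary saline, calculate drug/control − 1 for each cell, and report it as the treatment's effect on calcium, whichever sign it takes.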